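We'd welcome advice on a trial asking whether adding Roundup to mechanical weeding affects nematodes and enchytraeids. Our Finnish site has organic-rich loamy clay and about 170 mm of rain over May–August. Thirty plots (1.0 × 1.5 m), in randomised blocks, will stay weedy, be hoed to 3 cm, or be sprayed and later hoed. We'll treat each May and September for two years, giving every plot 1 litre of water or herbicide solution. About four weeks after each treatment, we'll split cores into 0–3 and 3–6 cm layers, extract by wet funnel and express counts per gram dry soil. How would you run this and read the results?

Killing weeds removes living roots, adds litter and changes soil moisture, all of which can affect these animals as much as a herbicide might. Your hoed plots account for most of this, provided both weeded treatments are hoed on the same day and their residues are handled alike. Roundup may still kill deep roots that survive hoeing, so record regrowth to help interpret any difference.

Drought could drive enchytraeids below 6 cm and reduce recovery, since wet funnels depend on active animals. That could weaken a dry June sampling, but it should affect the two similarly bare treatments about equally, and the autumn samples provide a check. The litre of liquid adds only about 0.7 mm to every plot, which is negligible beside your rainfall.

I would run it as planned, with ten blocks, shielded spraying in dry weather and a fixed interval before hoeing. Core the plot interiors, keep samples cool, extract promptly by block and record moisture. Analyse the layers separately and combined, using total animals over total dry mass, to distinguish redistribution from decline, and treat dates as repeated measurements of each plot. Hoed versus weedy gives the effect of mechanical weeding, while sprayed and hoed versus hoed answers your question. A difference there is the net effect of adding Roundup, whether direct or through plants. Similar counts with narrow confidence intervals would mean little added effect on abundance in the top 6 cm at four weeks.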